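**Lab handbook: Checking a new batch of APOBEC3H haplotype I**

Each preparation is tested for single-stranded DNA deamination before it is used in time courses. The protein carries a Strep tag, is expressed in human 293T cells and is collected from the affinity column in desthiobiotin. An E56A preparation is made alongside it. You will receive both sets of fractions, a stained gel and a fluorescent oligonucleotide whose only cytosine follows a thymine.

Haplotype I needs testing on its resin when it is a GST fusion from insect cells, because that form can lose all detectable activity on elution. Our Strep-tagged protein from human cells can be eluted in active form, so assay the fractions in solution as usual.

1. Match haplotype I and E56A amounts using the stained gel, so that the mutant is a fair control for contaminating activity.
2. Combine 18 µL of protein in reaction buffer with 2 µL of 1 µM oligonucleotide. Allow two hours at 37°C as a starting point for product to accumulate.
3. Treat with uracil DNA glycosylase followed by alkali, which together break the strand at deaminated positions.
4. Process a uracil-containing oligonucleotide to verify cleavage, and omit glycosylase from one enzyme reaction to reveal unrelated cutting.
5. Separate on a denaturing gel and record product/(product + remaining substrate) after background subtraction. The ratio corrects for uneven loading.
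6. Accept the batch if it gives clear product and both negative controls are blank, since this shows that the soluble material you will use is active.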